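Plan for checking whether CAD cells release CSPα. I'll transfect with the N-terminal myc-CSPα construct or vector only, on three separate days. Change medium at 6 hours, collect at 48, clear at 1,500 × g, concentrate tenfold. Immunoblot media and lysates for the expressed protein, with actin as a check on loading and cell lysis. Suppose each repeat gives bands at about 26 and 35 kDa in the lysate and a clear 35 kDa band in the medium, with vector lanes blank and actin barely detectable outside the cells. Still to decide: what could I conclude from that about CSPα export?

Let's start by assigning the bands. CSPα is heavily palmitoylated on its cysteine string, which slows it on gels, so we can read 26 kDa as the unmodified tagged protein and 35 kDa as the palmitoylated, membrane-bound form. Blank vector lanes tie both to the construct.

Could we just be seeing broken cells? If lysis supplied most of the signal, we would expect plenty of actin in the medium, along with the more soluble 26 kDa form. We see little actin and only the upper band. Membrane fragments could survive our gentle spin and favour that band, but enough damage to produce them should also spill cytosol. Leakage is therefore probably a minor contributor.

Could the myc tag be sending the protein out? It would have to create an export route, yet it is a short peptide with no secretion signal, well away from the cysteine string that controls membrane targeting. The 35 kDa band also suggests that the tagged protein is processed normally. A modest effect on efficiency is possible, but that wouldn't change our reading.

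So we can conclude that CAD cells reproducibly export expressed myc-CSPα, preferentially in its apparently palmitoylated form, and that simple lysis is an unlikely explanation. We haven't established the route, whether palmitoylation is required, or how much endogenous protein leaves. Hydroxylamine treatment should shift the 35 kDa band down and confirm its assignment, and a 100,000 × g spin would begin to test whether it travels in vesicles.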